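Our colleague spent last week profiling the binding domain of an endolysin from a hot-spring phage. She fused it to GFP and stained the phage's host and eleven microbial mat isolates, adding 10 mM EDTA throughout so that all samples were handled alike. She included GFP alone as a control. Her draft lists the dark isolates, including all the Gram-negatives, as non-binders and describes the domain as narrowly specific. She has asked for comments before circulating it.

Repeat the panel with an untreated portion of every culture, and mark the dark isolates unresolved until then. EDTA exposes the deeper wall by releasing lipopolysaccharide and disrupting S-layers, and the ligand may lie in those very layers. Handling samples alike does not prevent that loss. The Gram-negatives particularly need repeating, because an expected negative is so easily accepted.

1. Wash exponential-phase cells of each isolate and the host, and divide each suspension in two.
2. Start with about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, adding 10 mM EDTA to one portion only. Incubate for one hour at 37°C and wash twice.
3. Keep the GFP control and add a binding-site mutant to test unexpected positives. For an SLH domain, try changing the conserved motif arginine to alanine. Confirm first that host labeling disappears, since not every substitution abolishes binding.
4. Match fluorescence to phase contrast and score only intact cells, because debris can take up probe.
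5. Read each pair together. Labeling only in untreated cells is EDTA-sensitive binding and belongs in the range. Labeling in both fits an anchored ligand, though the ligands could differ. Brighter labeling with EDTA suggests masked or occupied sites. Darkness in both supports no detectable binding to that strain.
6. Where EDTA removes the signal, pretreat fresh cells with it, wash, restore divalent cations and then stain. Recovery points toward a cation requirement, while continued darkness points toward ligand loss.

The revised draft should base native specificity on the untreated cells. It should not name a ligand from these images or infer killing, which needs its own assay and may follow a different pattern. Support for this concern is qualitative and comes from very little material, so her narrow range may hold. The repeat will show whether it does.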